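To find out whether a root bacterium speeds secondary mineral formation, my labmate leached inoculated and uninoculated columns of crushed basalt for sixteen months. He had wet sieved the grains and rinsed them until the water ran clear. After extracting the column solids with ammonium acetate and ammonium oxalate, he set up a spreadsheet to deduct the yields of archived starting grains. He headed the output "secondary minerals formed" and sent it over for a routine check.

That heading should read "net change in extractability". Clear rinse water does not guarantee a stable background, and fresh basalt can still yield more than weathered basalt. His formula gives whatever formed minus whatever initial reactivity disappeared, so it understates formation and may even reverse the sign.

I advised him to display archived and final pools side by side under their reagent names. He should then test the inoculated replicates against the uninoculated ones, which share their sixteen months of leaching. This estimates the bacterium's relative effect, while absolute mineral formation remains unknown.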